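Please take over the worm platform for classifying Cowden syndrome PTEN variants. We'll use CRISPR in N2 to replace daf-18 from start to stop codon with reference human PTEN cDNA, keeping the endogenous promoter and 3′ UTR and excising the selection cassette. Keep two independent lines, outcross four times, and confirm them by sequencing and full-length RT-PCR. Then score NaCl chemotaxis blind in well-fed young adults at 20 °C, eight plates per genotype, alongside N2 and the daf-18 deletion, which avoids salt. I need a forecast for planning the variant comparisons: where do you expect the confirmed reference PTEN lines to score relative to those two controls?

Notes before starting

The case for rescue is that PTEN and DAF-18 remove the same phosphate from PIP3, and salt preference depends on PIP3 signalling in the ASER neuron. Losing the phosphatase pushes worms toward avoidance, so enough human enzyme in the right place should restore attraction. Working at 20 °C will slow it somewhat, but I doubt that alone would abolish function.

Background mutations and editing errors worry me little, given two outcrossed, sequenced lines with the cassette removed. Starvation in the presence of salt can itself produce avoidance, but well-fed animals scored blind beside N2 cover that. Eight plates should separate attraction from avoidance comfortably.

Dose is where I get stuck. The expectation that a human cDNA rescues a worm mutant rests largely on multicopy arrays or strong promoters, where excess protein hides inefficiency. Here there is one copy per chromosome under the native promoter. Replacing start to stop also removes every daf-18 intron, along with any regulatory elements inside them and the boost that splicing gives expression in worms. Human codon usage probably lowers output further. Full-length RT-PCR shows that a transcript exists somewhere in the animal, which says little about protein in ASER.

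Whatever protein is made may also work less well there. DAF-18 is more than twice PTEN's length, with a very different tail, so worm partners may not position or stabilise the human enzyme properly. These handicaps compound, and a behaviour set by the local balance of kinase and phosphatase could be unforgiving of the shortfall.

My forecast is that both confirmed reference lines will score near the deletion and well below N2, probably still avoiding salt. I put that at about two chances in three, with partial rescue the main alternative and full rescue unlikely. That would leave too little range to distinguish damaging variants from benign ones, so I'll hold off building variant lines until the reference lines have been scored and show a usable separation from the deletion.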